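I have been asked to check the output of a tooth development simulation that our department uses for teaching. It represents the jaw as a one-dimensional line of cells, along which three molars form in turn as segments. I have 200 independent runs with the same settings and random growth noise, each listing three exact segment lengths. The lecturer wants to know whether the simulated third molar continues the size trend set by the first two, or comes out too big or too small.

A real crown's area combines its length with its width, and those can change differently along a row. That is how real third molars can land above the inhibitory cascade prediction by length and below it by area, and why I would analyze both for actual jaws. These teeth, however, are segments on a line. They have no width, so length is their whole size, and the ordinary analysis of one measure answers the question.

First, I will confirm that the three lengths in each run are listed in order of position. All runs share their settings, so I can pool them, and exact outputs need no repeat measurements.

Second, I will work out D = (M3 − 2M2 + M1)/M1 for every run. I will resample whole runs with replacement and take the middle 95% of the resulting means as my interval.

Third, I will regress M3/M1 on M2/M1 by reduced major axis and see whether the result is compatible with a slope of 2 and an intercept of −1.

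Fourth, I will check the scatter, because runs could cluster near that line without spreading along it. My 200 complete rows comfortably exceed the 40 to 50 needed. With no measurement error to allow for, I can directly bootstrap the difference between the two sides of each prediction:

- Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
- Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
- Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

Finally, I will give the lecturer one verdict. The simulated third molar is too big if the interval for D is entirely positive, too small if it is entirely negative, and not detectably off the trend if it includes zero. I will attach the regression and variance results to show whether variation between runs follows the rule as well.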